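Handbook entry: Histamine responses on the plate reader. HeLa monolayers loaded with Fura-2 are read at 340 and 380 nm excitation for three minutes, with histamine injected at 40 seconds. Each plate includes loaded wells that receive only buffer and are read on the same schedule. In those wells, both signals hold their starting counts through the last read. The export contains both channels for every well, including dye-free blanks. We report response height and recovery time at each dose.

1. Look at the buffer wells first. When the two Fura-2 signals fade at different rates, the resting ratio drifts and distorts peaks and recovery. That calls for fitting an exponential to the pre-stimulus ratio alone, extrapolating it and dividing out the trend. Here both signals hold steady for the full run, so there is no fading to correct and a constant baseline is appropriate.

2. Subtract the blanks from each channel, then divide 340 by 380. Background left in either channel would bias the ratio.

3. Average each well's pre-injection ratios, rejecting values beyond two standard deviations, and subtract that mean. The rejection keeps a stray read from shifting the baseline.

4. Record the peak A and its time tp, then fit the decline with A·exp[−(t − tp)/τ]. Report A and τ, which describe response height and recovery time separately.

5. Inspect the residuals, because a single exponential is approximate. Add a constant if the response settles on a plateau, and distrust long decay times at the lowest doses, where noise can dominate.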